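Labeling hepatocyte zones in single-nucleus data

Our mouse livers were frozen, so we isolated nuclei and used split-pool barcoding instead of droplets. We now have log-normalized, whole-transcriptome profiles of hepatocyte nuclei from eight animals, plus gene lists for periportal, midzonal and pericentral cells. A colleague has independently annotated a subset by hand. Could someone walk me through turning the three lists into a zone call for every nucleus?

Best answer: Score them with Adjusted Neighborhood Scoring (ANS). The built-in SCANPY and Seurat functions draw controls from about 25 expression bins, and in nuclei, as in whole cells, the highest bin covers a huge range. Roughly its upper third scores too high and the rest too low. Markers often sit there, so each list carries an offset that can outweigh the difference between neighboring zones. Removing shared genes or using the whole bin as controls will not cure this.

1. Combine the hepatocyte nuclei from all eight animals. Separate runs would choose different controls and amplify batch differences.
2. Sort every gene by its mean log-normalized expression in that pool.
3. Set the control size to c = 100, and remove markers among the c/2 = 50 most expressed genes, which cannot be matched. If few markers survive, extend the list or lower c.
4. For each signature, delete its genes from the sorted list and calculate a rolling average of gene means over c consecutive genes.
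5. Give each marker the window whose average lies closest to its own mean. This close match is what removes the offset.
6. Within each nucleus, subtract the mean expression of those controls from the marker's expression, and average the differences across the signature.
7. Call the zone with the highest score.

Each signature should then average about zero over the pool. Plot scores within your colleague's groups, and suspect an offset if one zone always leads. On that subset, also compare the balanced accuracy of your calls with ten-fold cross-validated logistic regression on the same scores. If regression does much better, the scales are mismatched. If both do badly, you need better lists, which is more likely with borrowed ones.

The scores are relative to the nuclei included and cannot prove that a zone was captured. Keep the continuous values too, because zonation is a gradient.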